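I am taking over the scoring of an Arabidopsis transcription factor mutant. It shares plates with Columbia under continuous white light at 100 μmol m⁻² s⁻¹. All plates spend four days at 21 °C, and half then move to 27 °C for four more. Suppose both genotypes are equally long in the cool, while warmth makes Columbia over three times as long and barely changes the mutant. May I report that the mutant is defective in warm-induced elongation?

My first thought is whether these conditions let a normal seedling respond. Bright white light can nearly wipe out warm-induced elongation when seedlings are warmed from germination in continuous light or long days. In that situation wild type stays short too, and a short mutant tells me very little.

Here, though, Columbia more than triples its length on the same plates. The assay plainly has a large response for the mutant to lose. That fits the schedule, since four cool days beforehand allow very strong elongation at this intensity. Nobody knows whether age or temperature history is responsible, but my reading doesn't depend on the answer. I can do the ordinary analysis.

First, I'll measure both genotypes at both temperatures in the same way, keeping track of which plate each seedling came from.

Second, I'll tabulate the four mean lengths with their spread. The matching cool lengths matter, because they rule out a tall starting point as the reason for the mutant's small percentage.

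Third, I'll work out each genotype's percent increase by dividing its warm-minus-cool difference by its cool length and multiplying by 100. Those figures will go beside the absolute lengths.

Fourth, I'll test the genotype-by-temperature interaction, allowing for seedlings that share a plate. My claim is that the two responses differ, so that is the comparison I need.

Finally, I'll state the intensity, the continuous lighting and the transfer schedule with the result. I won't predict how the mutant behaves in dim light or when warmed from germination. I am making no claim about CRY1, so I don't need a *cry1* control.

There is no reason to dim the lamps or redesign anything. Given those lengths, I'll keep the setup and report a real defect in warm-induced elongation under these conditions.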